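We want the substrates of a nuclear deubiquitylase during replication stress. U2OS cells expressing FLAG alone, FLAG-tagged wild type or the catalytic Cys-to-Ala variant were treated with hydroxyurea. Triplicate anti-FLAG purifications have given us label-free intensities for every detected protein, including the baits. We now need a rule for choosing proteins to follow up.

Each intensity arises from background binding plus protein carried down by the bait. For a substrate, write roughly I = b + B × f × r, where b is background, B is bait abundance, f is the fraction of bait accessible, and r is recovery per accessible molecule.

After subtracting background and dividing by bait, the mutant/wild-type ratio is (f_mut/f_WT) × (r_mut/r_WT). Blocking cleavage may raise the second factor. However, if the mutant holds free ubiquitin, the first can approach zero. A real substrate can therefore give a ratio far below one, and demanding mutant enrichment would reject it.

Wild type versus FLAG contains no f_mut, which makes it a discovery test in its own right. Test each bait against FLAG, initially at twofold enrichment and 5% FDR, and take the union. Retain reproducible wild-type hits even when all mutant values are missing.

This occupancy explanation is an inference from limited evidence. Look for mutant-specific mono- or di-ubiquitin on a blot, and prioritise wild-type-only binders if it is strong. Establish catalysis separately with recombinant enzyme.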